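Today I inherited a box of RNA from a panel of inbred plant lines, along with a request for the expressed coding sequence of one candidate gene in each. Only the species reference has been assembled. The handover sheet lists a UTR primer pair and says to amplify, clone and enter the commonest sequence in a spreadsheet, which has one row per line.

What would "commonest" tell me? It describes the PCR product, and I need to know about the plant. Inbreeding removes most allelic variation, but it leaves duplicated first exons in place. Two of those could feed the same downstream exons while carrying different 5′ UTRs, and my primer might strongly favour one. Picking more colonies would only measure that preference more precisely.

So I need two forward primers that do not overlap, one near the start codon and one higher in the UTR. Every line gets both, separately, against the same reverse primer. I cannot save the second for failures, because a biased reaction looks successful.

I'll scan upstream in the reference for repeated exons, keep tissues apart, clone all sizes and sequence a dozen or so clones per reaction. Each tally will record UTRs too.

If the primers disagree, or a second form recurs that ordinary splice variation cannot explain, I'll sequence the locus and upstream DNA to find its source before entering anything. The spreadsheet must allow several forms per line. Perhaps none will need it, though even agreement cannot exclude a very divergent copy.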